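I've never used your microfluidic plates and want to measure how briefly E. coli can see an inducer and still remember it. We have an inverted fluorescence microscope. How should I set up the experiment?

I'd vary pulse length and dose together and count the cells that stay on, since the usual dose may switch them much more slowly than a higher one. I don't know your plate model, so use its manual for priming and flow settings, and confirm that it traps bacteria.

Load exponential cells sparsely (OD600 around 0.1) and perfuse at 37°C for an hour. Give separate chambers 2, 5, 15, 45 or 120 minutes of inducer at 1, 2.5, 5 and 10 times your usual dose (often 1 mM for IPTG or 0.2% for arabinose), alongside uninduced and continuously induced controls. Go higher until it stops helping or slows growth.

Image phase and fluorescence every five minutes, keeping illumination low, for at least six generations after washout. Include a reporter without memory, since leftover GFP or inducer can mimic remembering. Score a few hundred lineages per condition, then repeat around the duration that switches half, or whatever fraction you need. Report each minimum with its dose, switched fraction and time since washout.

Run a fluorescent dye first, because exchange time sets your shortest reliable pulse.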